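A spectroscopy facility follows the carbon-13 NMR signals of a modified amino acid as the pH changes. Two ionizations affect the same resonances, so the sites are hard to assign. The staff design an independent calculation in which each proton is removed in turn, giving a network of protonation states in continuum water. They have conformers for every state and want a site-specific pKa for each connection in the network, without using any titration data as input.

Each connection is a proton transfer, HA + H2O → A⁻ + H3O⁺. With all species at 1 M, its equilibrium constant obeys −log K = ΔG/(2.303RT). Since Ka = K[H2O] and water is about 55 M, at 298 K we obtain

pKa = ΔG/1.364 − 1.74,

with ΔG in kcal/mol. An imbalance of under 3 kcal/mol therefore shifts the answer by two units.

Now consider the origin of the solvation energies. A polarizable continuum places charges on a cavity around the solute. For an enclosed charge Q, Gauss's law requires these to total −(1 − 1/ε)Q. Real electron density extends outside the cavity, so the enclosed charge differs from the molecular charge. Anions and zwitterions leak especially strongly, and the resulting error need not cancel between protonation states.

D-PCM derives its surface charges from the electric field and needs explicit compensation for this leakage. IEF-PCM handles it implicitly, yet with empirical UAKS radii it can give values about two units high. Those radii probably work best near their calibration conditions. Compensated D-PCM with a moderate basis typically lowers the error by half a unit to one unit, and the gain vanishes without compensation.

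The procedure follows from this.

1. Optimize each state's lowest conformer with IEF-PCM/6-31+G* and compute its thermal correction.

2. Run Gaussian 09 single points using `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Supply `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` as additional PCM input.

3. Verify that compensation, cavitation, dispersion and repulsion are reported, then add the thermal corrections.

4. Calculate water and hydronium identically, so that model errors can partly cancel, and apply the formula to every connection.

5. Check autoionization. Two waters react, so pKw = ΔG/1.364 − 3.48, which should come to about 15–16 here.

The preference for D-PCM is empirical and limited to unfitted amino acid values, so check signed errors on known relatives. Uncertainties of one to three units remain, and closely spaced sites cannot be assigned this way.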